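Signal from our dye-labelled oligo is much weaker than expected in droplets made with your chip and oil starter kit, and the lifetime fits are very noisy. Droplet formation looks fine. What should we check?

The noisy fits most likely just reflect too few photons, so first find where the signal goes. Compare your oligo in droplets with the same solution filling the channel without oil, then repeat with a free dye of similar colour and concentration. Use a spare chip if possible, since prolonged aqueous filling can spoil wetting.

1. If both are weak even without oil, check the optics. Focus at mid-channel depth, maximise counts on about 1 µM dye, and confirm that the laser and filters suit your label.
2. If only the oligo is weak without oil, suspect loss on the syringe and tubing, especially below about 100 nM. Compare the stock and collected outflow in a fluorimeter. Low-binding tubes, short tubing and 0.01% Tween 20 or unlabelled carrier DNA usually help. If the stock itself is dim, check concentration and labelling by absorbance, and check pH, as fluorescein fades below about pH 7.
3. If both are weak only in droplets, you may be averaging in the oil between them. Gate acquisition on the droplets or lower the oil flow. Remember too that three equal aqueous inlets dilute the sample threefold.
4. If only the oligo fades in droplets, it is probably collecting at the interface or being drawn into the oil. Look for bright rims or fluorescent oil. Positively charged or hydrophobic labels are most susceptible, and magnesium can promote DNA binding to charged surfactant impurities. Try fresh oil with surfactant, carrier DNA or a more hydrophilic dye.

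For the next run, start at 0.5 to 1 µM oligo and work down. Pool droplets until you have about 10,000 photons for a single lifetime, or 100,000 or more for two components, and record buffer-only droplets for background. Collect for longer before raising the laser power, and with conventional photon counting keep the rate within droplets below a few percent of the pulse rate.

If it stays weak, send us the comparison counts, dye, buffer and flow rates.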